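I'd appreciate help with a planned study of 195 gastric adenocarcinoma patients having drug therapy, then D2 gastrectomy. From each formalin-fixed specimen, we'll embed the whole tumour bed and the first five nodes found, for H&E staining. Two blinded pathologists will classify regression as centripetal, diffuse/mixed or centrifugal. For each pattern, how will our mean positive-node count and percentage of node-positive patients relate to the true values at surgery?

I'll follow the specimen through and ask where a metastasis could disappear. Drug therapy shrinks and scars nodes, making them harder to find, although a sterilised node is truly negative at surgery. Formalin firms the fat and can make small nodes harder to feel, but it preserves tumour. Alcohol, xylene and paraffin processing removes lipid and shrinks tissue without removing carcinoma. An H&E section can miss tiny deposits or scattered signet-ring cells, but I'd expect that loss to be modest, as in routine staging.

The step that worries me is stopping at five nodes. A D2 specimen commonly holds roughly 25 to 40 or more, and adequate staging needs at least 16. A patient with fifteen positive nodes can score only five. With random sampling from 30 nodes, I'd miss a solitary positive node 83% of the time, and all of three positive nodes about 57% of the time. The first nodes found tend to be larger and may be nearer the tumour, which improves those odds, but involved nodes are often small, particularly after treatment.

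Does taking five from everyone at least keep the comparison fair? I don't think so. Patterns with heavy nodal disease hit the ceiling, while those with one or two involved nodes are most often misclassified as negative. Count differences will probably be compressed, whereas differences in percentage positive could widen or narrow. Embedding the whole tumour bed helps classify the pattern but recovers none of this.

I therefore expect both the mean positive-node count and the percentage node-positive to fall below the true values in all three patterns, probably substantially and by unequal amounts. I'd embed every retrievable node by station, with at least 16 and ideally 30 or more, and record the yield. Otherwise, your figures are only lower bounds.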